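In irradiated rat brain, two dividing cells may have similar branches and the same NG2 stain, although one is a precursor of myelin-making cells and the other an immune cell. Counting both exaggerates the precursor response. A second stain, Iba1, identifies the immune cell.

Similarly, sorting stem cell cultures on CD31 and CD144 gathers blood-vessel cells along with the desired heart-lining cells, which then seem rich in vessel genes. In each case the marker covers a wider class than the name attached to it, and independent evidence is needed to divide that class.

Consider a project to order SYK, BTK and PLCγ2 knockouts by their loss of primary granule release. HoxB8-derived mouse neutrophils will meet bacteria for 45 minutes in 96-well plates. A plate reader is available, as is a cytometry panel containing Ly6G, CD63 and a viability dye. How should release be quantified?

Using the panel alone would define an event by one marker, and so pool every event that displays it. Primary granules are the intended class here, while other CD63-bearing vesicles resemble the immune and vessel cells. A knockout that spares their traffic would seem to release more than it does.

On limited evidence, surface CD63 can hold at about half its stimulated level despite fully blocked myeloperoxidase (MPO) release, probably for this reason. Since the mismatch depends on the pathway, ranking requires released cargo. A further fact must simply be known: these knockouts have less surface CD63 at rest, which a shared baseline would mistake for inhibition.

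Plate unstimulated and stimulated wells for every genotype. After stimulation, chill and spin, stain the pellets, and assay supernatant MPO by ELISA, starting near 1:40. Exclude cultures with poor viability. Taking each rise over its own baseline, calculate percent inhibition as 100 × (1 − knockout rise/control rise). Rank on MPO across at least three independent experiments, treating differences within noise as ties.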